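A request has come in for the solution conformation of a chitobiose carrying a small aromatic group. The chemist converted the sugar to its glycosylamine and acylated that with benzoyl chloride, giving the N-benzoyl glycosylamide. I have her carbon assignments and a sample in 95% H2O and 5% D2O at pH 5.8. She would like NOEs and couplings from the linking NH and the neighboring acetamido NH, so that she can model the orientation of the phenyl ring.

Two NH protons beside an aromatic tag remind me of sugars reductively aminated with 2-aminobenzoic acid. Those contain an aniline NH, which seems to undergo acid-catalyzed exchange well past neutrality. Observing it together with the sugar amide can take a pH above 9, so they deserve a wide alkaline screen.

Here the nitrogen was acylated. That makes the linking NH an amide, just like its neighbor, with its lone pair drawn into a carbonyl group. Neither is readily protonated, and both should exchange slowly in mildly acidic water. I have no opposing pH requirements to reconcile, and making the solution alkaline would only speed up the loss of both signals.

I will therefore stay at pH 5.8. After a quick 1D spectrum to set up water suppression, I will identify each NH by TOCSY, read its three-bond coupling from the doublet and collect the distance data. A molecule this small may give weak NOEs, in which case I will use ROESY.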